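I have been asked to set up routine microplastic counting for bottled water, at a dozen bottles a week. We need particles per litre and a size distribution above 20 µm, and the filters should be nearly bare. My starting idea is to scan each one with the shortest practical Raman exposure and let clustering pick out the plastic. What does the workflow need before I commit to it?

I need to know what the scan would miss. With polylactide, quick clustered maps undercount and lose much of the area, in my view because the spectra are too faint to classify. On sparse filters they can even be slower. I will count and size from a photograph, then identify each particle with a central spectrum of about 20 seconds. Since other labs' experiences are mixed and our polymers may differ, I will try both ways on a few fields. Scanning becomes our routine only if its counts and sizes agree closely.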